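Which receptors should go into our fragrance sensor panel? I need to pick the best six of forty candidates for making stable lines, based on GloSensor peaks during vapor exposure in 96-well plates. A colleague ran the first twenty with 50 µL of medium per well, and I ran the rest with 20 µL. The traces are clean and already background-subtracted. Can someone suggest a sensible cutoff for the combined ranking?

Rerun your twenty at 50 µL before choosing any cutoff. Although vapor has less distance to travel through 20 µL, responses in so little medium can be roughly threefold lower, so your ranking could discard excellent receptors because of how their wells were filled. Background subtraction does not repair that. Avoid simply tripling your values, because the factor is approximate and may differ in your setup. Fill all sample and control wells equally, include a few of your colleague's receptors to link the runs, and choose your six from those matched measurements.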